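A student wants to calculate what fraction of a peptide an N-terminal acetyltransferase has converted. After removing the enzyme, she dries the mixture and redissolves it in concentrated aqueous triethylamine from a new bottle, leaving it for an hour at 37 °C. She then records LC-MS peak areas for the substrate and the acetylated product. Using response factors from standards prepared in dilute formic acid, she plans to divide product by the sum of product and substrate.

**Why might her calculated conversion be too high?**

Even new triethylamine can contain acetaldehyde, which forms Schiff bases with free N-termini. Some substrate escapes counting, while the acetylated N-terminus is protected.

**Where would the missing substrate appear?**

It would be 26.016 Da heavier, with shifted b ions and unchanged y ions. Its abundance must be measured.

**How should she obtain a reliable fraction?**

She should give the triethylamine 20 minutes at room temperature with 7–9 mol% n-propylamine to trap the aldehyde, redissolve a fresh sample in it, and verify that the adduct is absent before calculating.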